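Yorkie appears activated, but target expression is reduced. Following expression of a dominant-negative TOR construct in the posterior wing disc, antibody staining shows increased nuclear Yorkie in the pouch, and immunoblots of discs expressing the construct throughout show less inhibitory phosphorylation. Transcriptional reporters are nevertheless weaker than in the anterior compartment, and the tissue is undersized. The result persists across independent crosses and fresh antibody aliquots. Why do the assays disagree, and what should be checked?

The assays are probably all correct. Nuclear localisation and reduced inhibitory phosphorylation show that Yorkie has escaped cytoplasmic retention, but neither shows that it is bound to enhancers. In the wing pouch, TOR inhibition can make Yorkie more nuclear and less phosphorylated while its target binding and output fall. That fits your weak reporters and small compartment, and is the likeliest explanation. The mechanism is uncertain, and you shouldn't expect the same accumulation in the hinge, body wall or other discs.

The main alternative is that reduced translation lowers reporter protein regardless of Yorkie. Check this first, using in situ hybridisation for ex and diap1 with the anterior compartment as the internal control, alongside an unrelated reporter such as ubi-GFP. A selective fall in target transcripts supports reduced Yorkie output, whereas normal transcripts with generally dim reporters point to translation. Include fj-lacZ and a minimal Yorkie-responsive diap1 reporter, since ex-lacZ can miss TOR inhibition at 25°C and may need stronger induction at 29°C. Stain for Dcp-1 too, since cell death could contribute to both the small size and the weak signal.

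If the transcripts are down, perform ChIP-qPCR for Yorkie and Scalloped at the diap1 and bantam enhancers, using stage-matched controls. To get enough tissue, induce the construct throughout grown discs 8 to 10 hours before dissection. Reduced Yorkie occupancy despite nuclear accumulation would support sequestration. Normal occupancy would suggest a later block, such as coactivator recruitment. Allow 150 to 200 discs per sample and include IgG, a negative locus and a Yorkie knockdown, because normal enrichment at diap1 is only two- to threefold. Consider DSG before formaldehyde because Yorkie binds DNA indirectly.

If ChIP is impractical, coexpress Yorkie S168A or knock down warts, keeping UAS numbers equal. Targets that remain weaker than with Yorkie activation alone would place the block downstream of, or parallel to, Warts. Score transcripts here, because TOR inhibition can limit size independently of Yorkie.

It is also worth normalising phospho-Yorkie to total Yorkie and measuring nuclear signal within a DAPI mask, since smaller cells can exaggerate nuclear enrichment. Finally, confirm TOR inhibition by phospho-S6 staining and reproduce the result with Tsc1 plus Tsc2 overexpression or rapamycin. A 24-hour induction using Gal80ts will help separate direct effects from adaptation to chronic slow growth.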